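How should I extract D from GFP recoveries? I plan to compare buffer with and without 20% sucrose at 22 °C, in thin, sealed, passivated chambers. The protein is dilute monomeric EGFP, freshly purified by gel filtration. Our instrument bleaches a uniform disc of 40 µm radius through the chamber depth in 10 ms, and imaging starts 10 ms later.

Best answer. Reducing a recovery to one coefficient is risky when the signal hides several mobilities, or when molecules travel appreciably while being marked. Either can pull the fitted rate down. In nuclei, a slow few percent can thus mimic a change in D. Reports of that pool are mixed, so nuclear work calls for modelling the timing and checking residuals.

You have one purified species in a homogeneous liquid, though, and your timing meets the textbook assumption. Even at 100 µm²/s, the characteristic recovery time, radius squared over 4D, is four seconds, two hundred times your bleach and delay combined.

Use the ordinary one-component formula for a uniform disc. Subtract background, normalise to the pre-bleach signal and a distant reference region, fit the recovery time, and compare D directly between the solutions.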